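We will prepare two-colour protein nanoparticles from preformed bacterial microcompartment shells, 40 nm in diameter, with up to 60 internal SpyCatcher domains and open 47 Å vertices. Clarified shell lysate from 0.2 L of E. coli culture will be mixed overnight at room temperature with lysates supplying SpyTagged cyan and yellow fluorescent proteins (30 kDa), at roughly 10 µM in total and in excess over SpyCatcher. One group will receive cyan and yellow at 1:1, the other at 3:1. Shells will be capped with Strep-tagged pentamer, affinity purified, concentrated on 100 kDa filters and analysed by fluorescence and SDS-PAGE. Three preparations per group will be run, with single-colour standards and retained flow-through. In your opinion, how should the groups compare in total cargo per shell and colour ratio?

The groups should carry about the same total cargo per shell, with cyan-to-yellow ratios close to 1:1 and 3:1, respectively.

Total loading is set by the number of accessible SpyCatcher domains and the room around them. Both groups use the same shells and the same excess of tagged protein, and an overnight incubation at roughly 10 µM is ample for SpyTag coupling. A fluorescent protein barrel is roughly 25 by 40 Å, so it can pass through a 47 Å vertex before capping. Crowding may keep occupancy below 60, but it will do so equally in both groups.

The colour ratio follows the input because the two proteins have the same tag and nearly identical size and surface properties. They compete on equal terms, and the covalent bond fixes the outcome. Individual shells will scatter around the average, which assumes that the lysates are mixed by fluorescent protein concentration. Affinity purification and filtration will remove uncoupled cargo.

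The point needing most thought is energy transfer, since the packed fluorophores will lie within several nanometres of one another. Cyan emission will be partly quenched, more so in the 1:1 shells, where each donor has more yellow neighbours. Raw emission ratios will therefore look more yellow than the true composition. This leaves loading unchanged, and the planned measurements can accommodate it: quantify yellow by direct excitation against its standard, obtain total cargo from the SpyCatcher conjugate band normalized to a shell protein, and take cyan as the difference.

Across the three preparations, expect similar conjugate bands in both groups, with yellow making up about half of the cargo in one and a quarter in the other.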